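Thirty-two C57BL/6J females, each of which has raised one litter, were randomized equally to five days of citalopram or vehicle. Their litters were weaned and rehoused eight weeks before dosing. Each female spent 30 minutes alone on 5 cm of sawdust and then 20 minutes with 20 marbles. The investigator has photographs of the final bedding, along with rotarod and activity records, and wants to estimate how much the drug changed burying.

A hasty analysis might dismiss these counts on the grounds that mouse mothers hardly bury, and so discard a sound experiment. Following how the counts arise shows why the ordinary comparison is appropriate.

A count lies between zero and 20, so a drug can lower the mean by no more than the vehicle mean. This becomes a problem when lactating dams are tested with their pups. They bury about one marble in either a home or a novel cage, and the litter must be removed before a decrease can be seen. These females, however, finished nursing eight weeks before dosing and have no pups with them. Nonlactating mice tested alone often bury around half the marbles, so no separation pilot is needed.

1. Score the photographs without knowing the treatment, counting marbles at least two-thirds covered. Each female contributes one value.
2. Plot the counts by group and inspect their range, as in any burying experiment.
3. Calculate D, the vehicle mean minus the citalopram mean. Randomization makes this an unbiased estimate of the reduction.
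4. The groups are independent, so the variances of their means add. With group standard deviations s₁ and s₂, the standard error is SE = √(s₁²/16 + s₂²/16).
5. Report D ± t × SE as the 95% confidence interval, using Welch's degrees of freedom, for which t will be a little above 2. If counts are strongly skewed, confirm the comparison by permuting treatment labels.
6. Compare rotarod and activity records between the groups, since sedation can also reduce burying.

An interval wholly above zero, with movement intact, supports a reduction that sedation does not readily explain. An interval spanning zero should be read by the effect sizes it still allows. Either conclusion applies to nonlactating females that have previously bred.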